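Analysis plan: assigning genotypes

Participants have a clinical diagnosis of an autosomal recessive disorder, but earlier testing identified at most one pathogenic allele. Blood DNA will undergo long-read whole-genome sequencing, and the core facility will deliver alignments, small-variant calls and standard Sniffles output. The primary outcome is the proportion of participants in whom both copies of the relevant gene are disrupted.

Read depth must be reviewed in every participant, and genotypes with a single call will remain undetermined until the checks below are complete. Sniffles 2.2 applies a coverage filter to events over 50 kb, so it can retain one deletion yet reject a larger one in trans. Counting default calls could therefore understate the primary outcome.

We will plot binned depth over the gene with flanks of a few megabases, taking copy number as twice the ratio to the diploid baseline. To recover filtered deletions, we will repeat calling with `--long-del-coverage 1.5 --long-dup-coverage 1.1` and verify additions against depth and junction reads.

Large gains will be scored from depth or optical maps, because relaxed filters and realignment may both fail. Gain calls must have boundaries matching the depth changes.

Compound heterozygosity will require phasing by reads or optical mapping. Carrier status will require normal dosage at all other exons and no credible second variant from relaxed or small-variant calling. Since error rates are not established, we will first test the pipeline on known positives.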